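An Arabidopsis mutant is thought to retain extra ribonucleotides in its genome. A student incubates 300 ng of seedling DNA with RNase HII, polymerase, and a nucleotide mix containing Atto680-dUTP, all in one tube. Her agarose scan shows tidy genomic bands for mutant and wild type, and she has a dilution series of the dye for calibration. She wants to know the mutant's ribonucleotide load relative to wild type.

The natural first move is to convert both bands to dye amounts and divide. To see why that can fail, write the intensity as I = amd + B. Here a is the calibration slope, m is DNA mass, and d is incorporated dye per microgram. B comes from fluorescent impurities, present in some Atto680-dUTP lots, that run with genomic DNA.

Calibration returns I/(am) = d + B/(am), so the excess survives. If the true signals were 1 and 5 and B were 1, a fivefold difference would read as threefold.

To bring B near zero, she should clean each stopped reaction on a P30 gel-filtration spin column before it reaches the gel. Full-dye blanks, one without DNA and one without polymerase, reveal her lot's background when run before and after cleanup. Lingering fluorescence calls for another pass.

With m measured after the column, d = (I − no-polymerase intensity)/(am). Existing nicks also take up label, so she subtracts d for a matched reaction lacking RNase HII, then divides the mutant's difference by the wild type's. The answer remains relative because one nick can receive several labels.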